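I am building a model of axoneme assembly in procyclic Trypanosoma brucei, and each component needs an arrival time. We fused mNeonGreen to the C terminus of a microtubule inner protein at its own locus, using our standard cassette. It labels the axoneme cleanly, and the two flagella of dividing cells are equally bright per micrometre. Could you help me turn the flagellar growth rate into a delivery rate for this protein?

First establish that the native protein arrives during growth. C-terminal tagging can erase a late protein's enrichment in the old flagellum while leaving it correctly localised, possibly by replacing the regulatory 3′ untranslated region (UTR) or disturbing interactions.

Make an N-terminal mNeonGreen line that retains the native 3′ UTR. In both lines, divide new-flagellum by old-flagellum intensity per micrometre, after subtracting background. If both ratios stay near one, estimate delivery as growth rate times copies per micrometre. If they disagree, settle the timing with an antibody in wild-type cells before modelling it.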